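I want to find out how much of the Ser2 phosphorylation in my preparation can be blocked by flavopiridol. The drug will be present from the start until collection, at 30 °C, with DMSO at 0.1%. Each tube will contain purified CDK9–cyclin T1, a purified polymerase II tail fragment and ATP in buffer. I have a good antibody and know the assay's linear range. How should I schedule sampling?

Best answer: Leaving an inhibitor on throughout raises the question of whether its effect lasts, since responses to constant treatment often weaken. In zebrafish kept in flavopiridol for days, Ser2 phosphorylation can recover and an initially reduced transcript can overshoot, possibly through feedback that makes more Cdk9. There, you need early and late measurements of both.

Such adaptation requires something that can respond, for instance by making more kinase, clearing the drug or calling on another enzyme. Your tubes hold purified proteins in buffer and can do none of these things. An ordinary endpoint assay will serve. Run a dilution series in triplicate with vehicle and no-enzyme controls, stop every tube at one time within the linear range, and express phospho-Ser2 relative to vehicle.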